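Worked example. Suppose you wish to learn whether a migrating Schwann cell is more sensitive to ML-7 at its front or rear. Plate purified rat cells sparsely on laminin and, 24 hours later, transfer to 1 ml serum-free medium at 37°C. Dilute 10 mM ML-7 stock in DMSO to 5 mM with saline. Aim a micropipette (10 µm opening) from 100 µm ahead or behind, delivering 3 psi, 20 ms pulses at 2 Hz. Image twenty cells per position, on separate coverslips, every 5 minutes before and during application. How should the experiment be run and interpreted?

I picture the cell facing 5 mM ML-7 in 50% DMSO, twice a second. With a conventional 1 µm tip, roughly thousandfold dilution would leave a harmless 0.05% solvent. But flow through a tapered tip scales approximately with diameter cubed, so at 10 µm I estimate roughly a nanolitre per pulse. That is a bolus over 100 µm across, and it is denser than the medium. Within seconds, the nearer end of the cell could experience flow and percent-level DMSO, enough to cause retraction without any drug.

As minutes pass, I also worry about accumulation. Roughly 7 µl per hour would bring the bath to around 35 µM ML-7, enough to inhibit both ends.

As written, I would expect collapse or stalling that I could not attribute to local ML-7 sensitivity. I would use a tip near 1 µm, minimize DMSO, check the gradient with fluorescent dye, and run matched vehicle pulses from both ahead and behind. Once vehicle leaves migration intact, I would compare each cell's velocity with its own baseline. Only a front-versus-rear difference beyond that seen with vehicle, at equal distance from the targeted edge, would indicate regional sensitivity.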